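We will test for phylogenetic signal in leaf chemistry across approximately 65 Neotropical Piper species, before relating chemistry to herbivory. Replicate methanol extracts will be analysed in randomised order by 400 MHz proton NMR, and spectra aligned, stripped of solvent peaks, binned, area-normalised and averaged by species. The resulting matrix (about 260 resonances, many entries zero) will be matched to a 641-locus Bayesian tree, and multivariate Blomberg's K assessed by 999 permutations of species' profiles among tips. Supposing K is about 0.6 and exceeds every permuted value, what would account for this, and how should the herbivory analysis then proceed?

Let's imagine we report phylogenetic signal and turn out to be wrong. Something other than ancestry would have had to make relatives' spectra alike. Randomised running order takes care of instrument drift, so we look next at the zeros and area normalisation. These affect distances between profiles, but we permute whole profiles, so every shuffled dataset keeps the same sparsity and the same dependence among resonances. They can influence the size of K, but cannot by themselves tie chemistry to the tree.

Going further back, we reach the collection of the leaves, which permutation cannot check. If relatives shared sites or handling, environment could resemble inheritance. However, those effects would have to follow clades across about 65 species and rival the large differences in compound classes among Piper species. We can check the collection records, but nothing here suggests that pattern. Ordinary noise in species means would tend to lower K.

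So we take the result at face value: related species have more similar chemistry than chance predicts, most plausibly through shared ancestry, with P = 0.001, the smallest value this test can give. A K of 0.6 is less signal than Brownian motion predicts. That could reflect lability, convergence, measurement error or signal concentrated in a few chemical dimensions, and it does not mean that 60% of variation is inherited. We then relate herbivory to a few chemical axes or diversity measures using phylogenetic generalised least squares on the same tree. We estimate Pagel's lambda within that model, because the correction needed depends on signal in the residuals.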